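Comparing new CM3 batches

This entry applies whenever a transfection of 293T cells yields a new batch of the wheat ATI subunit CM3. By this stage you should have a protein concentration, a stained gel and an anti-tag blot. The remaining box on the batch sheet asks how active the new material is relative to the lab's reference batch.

1. Use α-glucosidase as the target, because it has the best support for human-cell CM3. This protein, like Pichia-expressed 0.19, CM1 and CM3, can be inactive against both α-amylase and trypsin, so those tests could reject every batch.
2. Verify that freshly purified CM3 inhibits dose-dependently, since published support is sparse.
3. Preincubate dilutions of both batches with enzyme, add p-nitrophenyl-α-D-glucopyranoside, and measure blank-corrected rates at 405 nm. Include matched buffer controls, because additives can also inhibit.
4. Enter 100 × IC50(reference) / IC50(new), so that weaker batches score lower.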